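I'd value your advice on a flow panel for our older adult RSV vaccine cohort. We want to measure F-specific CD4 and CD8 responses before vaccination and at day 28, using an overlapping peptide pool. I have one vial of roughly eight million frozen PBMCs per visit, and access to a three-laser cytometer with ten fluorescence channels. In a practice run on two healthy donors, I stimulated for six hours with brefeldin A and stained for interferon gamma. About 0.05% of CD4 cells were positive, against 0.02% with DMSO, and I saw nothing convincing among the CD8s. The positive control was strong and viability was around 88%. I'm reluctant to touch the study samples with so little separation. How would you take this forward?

I'd hold the study vials for one more practice round, but your assay may well be working. F-specific responses of that size are plausible in unboosted adults. CD4 responses should rise after vaccination, whereas CD8 responses often remain low, particularly with protein vaccines.

1. Test a likely responder. Get PBMCs from a few people two to four weeks after RSV vaccination, and bank aliquots as a run control. Include a CEF or CMV peptide pool, which tests antigen-specific CD8 detection better than a mitogen does.

2. Broaden the readout. I'd use viability, CD3, CD4, CD8, CD154, interferon gamma, TNF, IL-2 and CD69, with CD107a or CD45RA as the tenth. Put CD14 and CD19 in the viability channel, and give the brightest dyes to CD154 and the cytokines. Requiring CD154 plus a cytokine usually cuts CD4 background considerably. For CD8s, use interferon gamma with TNF or CD69.

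3. Tune the stimulation. Thaw with DNase, rest overnight, and use 1 to 2 µg/mL per peptide with matched DMSO. Stimulate for six hours, adding brefeldin A after the first one or two. Stain CD154 and CD3 after permeabilisation. CD107a needs its antibody from the start, plus monensin. Try anti-CD28/CD49d, keeping it only if separation improves.

4. Collect enough cells. Expect five to six million after resting. Allocate two million each to F and DMSO, and half a million to the positive control, then acquire everything. At your frequencies, 20,000 CD4s gives ten events against four, while 300,000 gives 150 against 60.

5. Fix the analysis beforehand. Run both visits together with identical gates, and make the paired change in background-subtracted CD4 frequency your primary endpoint, with CD8s secondary.

If recent vaccinees still separate poorly, try a 24-hour activation-induced marker assay without brefeldin A, using OX40 with CD137 for CD4s and CD69 with CD137 for CD8s. It often detects more cells but loses the cytokine information. Choose one assay, since a vial won't support both well.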